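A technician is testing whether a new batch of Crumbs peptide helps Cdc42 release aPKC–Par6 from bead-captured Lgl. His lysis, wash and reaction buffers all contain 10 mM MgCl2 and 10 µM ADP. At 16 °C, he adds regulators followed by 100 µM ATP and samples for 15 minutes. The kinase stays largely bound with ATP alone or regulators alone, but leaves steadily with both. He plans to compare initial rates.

How do such curves arise?

The kinase probably stays stalled with ADP bound until the regulators speed its departure, letting ATP drive release.

When would this assay mislead?

Complexes isolated without ADP behave as mostly empty, so ATP alone releases them rapidly and hides the regulation. Those need reloading with Mg-ADP first.

Does he need an extra step?

He does not, because Mg-ADP was present throughout and his ATP-only curve confirms that the stall is intact. He should normalize kinase-to-bait signals to time zero and compare initial rates against ATP alone, as planned.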